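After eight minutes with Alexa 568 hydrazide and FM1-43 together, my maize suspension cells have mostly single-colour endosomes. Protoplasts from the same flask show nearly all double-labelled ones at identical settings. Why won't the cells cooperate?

Most likely the wall is holding back the hydrazide, so the dyes reach the membrane at different times. FM1-43 concentrates in membranes, whereas a fluid tracer is only as bright as the tiny volume captured, so slow passage through a negatively charged wall leaves endosomes looking FM-only. Protoplasts have no such barrier, and their lack of turgor may also favour uptake.

Chill small, freshly washed clumps for ten minutes, then load both dyes together on ice for about 45 minutes. Cold pauses endocytosis while both cross the wall. Rinse ice-cold, check that there are no internal spots yet, then warm for 20 to 40 minutes and scan sequentially. These timings suit Chara and may need adjusting for maize, so confirm that streaming recovers. If overlap beats warm loading at the same chase time, access was probably limiting. Otherwise, load longer before suspecting sorting. If the signal stays faint, try two to five times more hydrazide.

Alongside, run your original protocol on intact cells in the protoplast medium, without enzymes. Improvement there points to osmotic conditions or medium composition, so match the media for comparisons, checking for plasmolysis.

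If you also see many red-only spots, check unstained and single-dye cells. Spots in unstained cells are autofluorescence, while a z-stack will reveal dye stuck in the wall. Include FM-only protoplasts too, because FM1-43 emits well into the red and bright endosomes can look falsely double-labelled.

If nothing helps, a brief partial wall digestion tests the barrier directly. Score overlap as the fraction of FM spots containing hydrazide above background, and vice versa.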